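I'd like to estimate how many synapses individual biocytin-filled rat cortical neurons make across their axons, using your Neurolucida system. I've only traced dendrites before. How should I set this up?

I'd trace the axon for length, sample bouton density along it, and multiply the two. That estimates boutons, so converting to synapses needs a calibration: some swellings make no synapse, others make several, and some synapses occur without a swelling.

Start with a darkly filled cell whose fine branches end crisply. Check the lens calibration, set up the Serial Section Manager if the cell spans sections, and outline the pia, layers and white matter at low power. Trace with the tree type set to Axon under a 60x or 100x oil objective, focusing constantly to distinguish branches from crossings. Label cut or fading endings as incomplete. Measure the mounted thickness and correct for z shrinkage, which can reach half or more after dehydration. Allow several days for your first cell.

Next, divide the axon into main trunks and terminal collaterals, by layer. In each class, choose perhaps ten to twenty 50 µm stretches at regular intervals from a random start. Count at 100x with a fixed rule, such as swellings at least 1.5 times the shaft width, using different markers for en passant and terminal boutons. Neurolucida Explorer will give you lengths and marker counts. Multiply density by length for each class, then sum. Roughly 10 to 30 boutons per 100 µm is plausible for pyramidal collaterals, and interneurons often run higher. For small arbors, simply mark every bouton.

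For calibration, serial EM of a few dozen boutons and the intervening shaft per class is best. Plan this before processing, because it needs glutaraldehyde fixation and freeze-thaw permeabilisation instead of Triton. Confocal imaging of fluorescent fills with bassoon and Homer1 (gephyrin for inhibitory cells) is easier but less definitive. Without either, report boutons or putative synapses.

If these are slice fills, much of the axon will have been cut away, so report counts within the slice. Whole-cell totals need in vivo fills.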